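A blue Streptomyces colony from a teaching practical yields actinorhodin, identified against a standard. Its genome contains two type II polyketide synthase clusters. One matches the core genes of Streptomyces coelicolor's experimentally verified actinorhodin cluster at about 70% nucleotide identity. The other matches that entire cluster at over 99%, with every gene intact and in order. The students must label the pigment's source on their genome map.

Core genes stay conserved while pathways gain and lose tailoring enzymes. Moderate core identity therefore mainly measures ancestry, and a weaker match holding the decoration genes may make the whole product. That reversal requires room for the pathway to differ from the reference. Here, identity exceeds 99% across a complete, verified cluster, tailoring genes included, leaving almost no such room. It follows that the students should label the best match as the source. Experience with homology ranking is limited and mixed across laboratories, and knockout with complementation would let them check directly.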